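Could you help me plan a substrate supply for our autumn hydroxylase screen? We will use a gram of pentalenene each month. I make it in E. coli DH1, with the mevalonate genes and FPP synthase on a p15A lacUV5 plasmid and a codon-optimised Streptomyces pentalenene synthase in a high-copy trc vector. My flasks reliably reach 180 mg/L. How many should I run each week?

Reclone before fixing the schedule, because you might need only a third as many flasks. Even your optimised trc construct can make too little synthase, leaving FPP to inhibit mevalonate kinase. Express the synthase alone from T7 on a ColE1-type plasmid, and switch to DH1(DE3) to supply the polymerase. Leave your upstream plasmid as it is. Gains vary between enzymes, so run trc alongside in the new host. Then divide 250 mg by the better strain's purified yield per flask to get your weekly flask count.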